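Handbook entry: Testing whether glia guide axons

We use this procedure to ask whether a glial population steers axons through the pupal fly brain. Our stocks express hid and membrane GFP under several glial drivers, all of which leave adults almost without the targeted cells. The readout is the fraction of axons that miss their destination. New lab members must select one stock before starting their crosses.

1. Image ablated and control brains throughout axon growth, because dying cells may still provide guidance. Pupal neurons can retain half their membrane signal two days into hid expression yet be nearly absent in adults. Glia may clear faster, so measure them.
2. Divide mean GFP by mean neuropil counterstain in matched regions to obtain R, which offsets imaging differences.
3. Calculate loss as 1 − mean R(ablated) / mean R(control), matching ages because expression changes.
4. Select the stock with the greatest loss during growth and intact tissue, since similar adults can hide very different removal speeds.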